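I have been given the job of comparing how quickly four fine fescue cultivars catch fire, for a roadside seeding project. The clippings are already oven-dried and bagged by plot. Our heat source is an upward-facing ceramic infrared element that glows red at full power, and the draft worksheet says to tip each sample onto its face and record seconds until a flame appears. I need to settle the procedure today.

Blades this fine could ignite on contact, leaving me no delay to compare, however many plots I test. I need gentler heating. I will support them on wire mesh about 1 cm above the element, aiming for a thermocouple reading of 370–400 °C there and delays of a few seconds. That starting point has only limited support, from epiradiators, so I will check it with my finest and coarsest clippings. Immediate flames mean raising the mesh, and smouldering alone means lowering it. Once delays clearly exceed loading time, the height stays fixed.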